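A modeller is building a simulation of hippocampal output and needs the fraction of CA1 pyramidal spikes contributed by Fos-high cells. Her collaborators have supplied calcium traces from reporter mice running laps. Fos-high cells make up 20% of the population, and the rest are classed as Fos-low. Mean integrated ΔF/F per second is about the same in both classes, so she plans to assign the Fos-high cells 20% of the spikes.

Her fraction depends on how spikes become fluorescence. Suppose each spike adds an area a to the trace and responses sum roughly linearly. A cell firing at rate r then produces an integrated signal per second of S = ar. For the two classes,

r_high / r_low = (S_high / S_low) / g, where g = a_high / a_low.

Call this firing ratio R. If a fraction p of cells is Fos-high, their share of spikes is

pR / (pR + 1 − p).

Her plan assumes g = 1. Yet induced CA1 cells in slices give smaller transients per spike, despite similar kinetics and electrical properties, so 20% is probably too low. A purely illustrative g of 0.7 gives R ≈ 1.43 and a share near 26%.

She should obtain g by having neighbouring cells of both classes imaged in current clamp, with matching indicator expression methods, while counted spikes and bursts are triggered. Variation across animals and spike counts should enter the simulation as a range. The slice evidence is thin, and only electrophysiology in behaving mice can distinguish extra spikes from altered patterns.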